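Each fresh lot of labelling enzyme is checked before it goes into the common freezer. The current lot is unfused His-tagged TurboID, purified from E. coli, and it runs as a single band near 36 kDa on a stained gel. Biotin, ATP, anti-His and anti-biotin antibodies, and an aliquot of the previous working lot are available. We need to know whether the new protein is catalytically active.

Incubate the enzyme with biotin and ATP, and look for biotin at its own size. This check misleads with unfused AirID, which stays blank even when active and must be tested on another protein. The present lot is TurboID, which labels itself readily, so the ordinary check is appropriate.

1. Dilute the new and previous lots to the same concentration in the usual magnesium-containing reaction buffer. Equal amounts make the lanes comparable, and the old lot shows whether the reagents work.
2. Remove a starting sample from each and heat it in SDS sample buffer. TurboID can pick up biotin while being expressed, so you need this baseline.
3. Add biotin and ATP to the remainder and incubate at 26 °C, starting with one hour. Keep a parallel tube without these additions to show that any increase depends on them.
4. Stop the reactions by heating in sample buffer, then load equal amounts on duplicate gels and transfer. Denaturation ensures that the signal represents covalently attached biotin.
5. Block with biotin-free BSA, because milk contains biotin that can interfere with detection.
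6. Probe one membrane with anti-His to locate the enzyme and confirm loading. Probe the other with anti-biotin, keeping exposures below saturation so that an increase remains visible.
7. Accept the lot if its band near 36 kDa gains biotin signal and broadly resembles the previous lot. No acceptor peptide assay is needed, and one could mislead because TurboID may fail to label an AviTag substrate.
8. If neither lot gains signal, check the exposure and repeat with fresh ATP and biotin. If the old lot works and the new one stays blank despite a good His band, treat the new lot as inactive and prepare it again.
9. Freeze accepted material in single-use aliquots to avoid repeated thawing, and file both images with the lot number.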